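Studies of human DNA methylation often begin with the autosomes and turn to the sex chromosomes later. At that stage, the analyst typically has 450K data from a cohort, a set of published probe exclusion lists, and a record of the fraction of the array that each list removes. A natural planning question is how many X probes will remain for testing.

The obvious estimate multiplies the X probe total by each list's array-wide exclusion rate. This fails because polymorphic-probe lists cover the sex chromosomes unevenly. The Chen 2013 polymorphic list omits X and Y entirely, even though its cross-reactive partner includes them, so variant-affected X probes survive it. Instead, match every list against the manifest and count distinct probes by chromosome. Where X has no entries, use a recent annotation that demonstrably covers it. Allow for about 150–180 polymorphic X probes at minor allele frequencies above 1%, and count cross-reactive losses separately.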